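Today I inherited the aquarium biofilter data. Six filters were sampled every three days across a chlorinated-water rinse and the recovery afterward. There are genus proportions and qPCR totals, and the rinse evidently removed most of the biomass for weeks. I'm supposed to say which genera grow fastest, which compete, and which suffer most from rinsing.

Normally I'd rank growth using log-ratio Lotka-Volterra intercepts, but with totals this unstable, that ranking may bear no resemblance to an absolute fit's. I'll scale the totals by their mean, and if their variance is roughly 1 or more, I'll withhold it. Rinse effects should be sturdiest and interactions fairly usable, even though interactions are the only term load multiplies. Support for this is thin, comes from mice and stops near variance 1, so I'll ridge-fit both versions, subtract the reference genus's parameters from the absolute one, and correlate them class by class.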